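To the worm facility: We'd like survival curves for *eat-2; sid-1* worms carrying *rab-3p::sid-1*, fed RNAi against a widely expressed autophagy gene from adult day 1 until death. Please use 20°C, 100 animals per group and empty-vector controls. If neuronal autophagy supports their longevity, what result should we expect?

Expect shorter lives, though you could also get them if neurons were irrelevant. Your assignment of tissue rests on one label, characterised in young animals and used here in old ones. A label carried beyond its validation can pick up other targets, whose contribution gets credited to the intended one. The dye QUMA-1, for instance, selects folded RNA in human cells, yet much of its signal in fixed malaria parasites comes from DNA.

Your label is the promoter, and any extra tissue it sensitises to RNAi could inflate the apparent role of neurons.

As it happens, *rab-3* transgenes can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain responds to intestinal RNAi. Gut autophagy knockdown alone can cost dietary-restricted worms a tenth to a fifth of their lifespan. We suggest measuring silencing of a fluorescent reporter in gut and neurons on days 1, 5 and 10, and adding intestinal knockdown with *nhx-2p::rde-1* rescue. Until specificity is verified in aged worms, read a shorter life as implicating neurons, intestine or both.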